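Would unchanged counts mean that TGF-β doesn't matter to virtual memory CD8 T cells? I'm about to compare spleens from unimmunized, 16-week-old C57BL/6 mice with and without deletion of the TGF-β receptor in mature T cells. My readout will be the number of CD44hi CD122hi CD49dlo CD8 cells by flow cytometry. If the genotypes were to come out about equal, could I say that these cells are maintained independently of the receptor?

Those markers capture both Ly49+ and Ly49− cells, and deleting this receptor pushes them in opposite directions. A steady total can therefore conceal two real changes. Results vary by lab, so check the impact in a few of your own mice per genotype. Add anti-Ly49 (14B11) in a spare channel, count the positive and negative cells within your gate, and compare genotypes with and without the positive ones. If the conclusion holds both ways, keep your readout. If it changes materially, split the gate in both genotypes and report the two fractions plus the total.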